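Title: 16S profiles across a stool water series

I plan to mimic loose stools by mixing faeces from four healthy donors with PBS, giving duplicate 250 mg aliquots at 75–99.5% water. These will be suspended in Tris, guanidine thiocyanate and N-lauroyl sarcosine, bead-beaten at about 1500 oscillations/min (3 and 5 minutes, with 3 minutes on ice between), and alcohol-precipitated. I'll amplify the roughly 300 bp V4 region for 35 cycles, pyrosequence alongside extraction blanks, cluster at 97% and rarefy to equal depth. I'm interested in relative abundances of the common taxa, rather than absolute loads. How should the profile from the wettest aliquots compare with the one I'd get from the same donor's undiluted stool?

The wettest aliquots should look much like the same donor's undiluted stool. Adding PBS dilutes every taxon by the same factor, so their proportions are preserved. Taking undiluted stool as about 75% water, a 250 mg aliquot falls from roughly 60 mg of solids to 1.25 mg at 99.5% water. That is a 50-fold dilution, leaving the equivalent of 5 mg of stool, or roughly a few hundred million bacteria. This is ample template and should swamp reagent contamination, even with 35 cycles.

What might undo this is harsher shearing of DNA during bead-beating when there is less solid material to cushion it. To distort the profile, however, breakage would have to destroy a large share of the V4 targets, and do so more in some taxa than in others. Bead-beating of this kind usually leaves fragments several kilobases long, whereas your target is only about 300 bp. As a rough estimate, if the average fragment shrank from 10 kb to 3 kb, the share of intact targets would fall only from 97% to 90%. Even if that loss fell entirely on easily lysed organisms, whose DNA is exposed for longest, a taxon at 30% would drop by just one or two percentage points. The pause on ice also limits heating, and the guanidine thiocyanate suppresses nucleases, so there is little reason to expect fragments anywhere near as short as the amplicon.

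The straightforward expectation therefore holds. The wettest aliquots will yield much less DNA, but after rarefaction they should show the same common taxa at nearly the same relative abundances as the undiluted stool. Samples should cluster by donor, with differences across the water series similar to those between duplicates and much smaller than those between people.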